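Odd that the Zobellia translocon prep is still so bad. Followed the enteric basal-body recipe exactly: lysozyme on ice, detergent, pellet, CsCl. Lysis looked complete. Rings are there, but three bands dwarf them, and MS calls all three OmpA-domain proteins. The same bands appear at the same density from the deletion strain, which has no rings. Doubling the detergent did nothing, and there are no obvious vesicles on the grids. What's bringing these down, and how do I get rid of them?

Most likely it's undigested peptidoglycan. OmpA domains bind it noncovalently, so wall fragments would carry these proteins down independently of your rings, regardless of detergent. Complete lysis doesn't mean complete digestion, especially in intact cells on ice.

Digest after detergent lysis, when the wall is exposed. Resuspend the crude high-speed pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme for 15 minutes at 37 °C. Repellet at 140,000 g for 40 minutes, leaving the freed proteins behind, then run the CsCl. Test first on deletion-strain material, with and without enzyme: the three bands moving into the supernatant would confirm it.

If they persist, add 100 U/mL mutanolysin and digest near pH 7 for one to two hours at 30 °C. Next try 1 M salt or a brief pH 11 wash, checking ring survival on an aliquot. Fall back on a rate-zonal sucrose gradient or affinity tag, since repeating the CsCl won't separate material of equal density.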